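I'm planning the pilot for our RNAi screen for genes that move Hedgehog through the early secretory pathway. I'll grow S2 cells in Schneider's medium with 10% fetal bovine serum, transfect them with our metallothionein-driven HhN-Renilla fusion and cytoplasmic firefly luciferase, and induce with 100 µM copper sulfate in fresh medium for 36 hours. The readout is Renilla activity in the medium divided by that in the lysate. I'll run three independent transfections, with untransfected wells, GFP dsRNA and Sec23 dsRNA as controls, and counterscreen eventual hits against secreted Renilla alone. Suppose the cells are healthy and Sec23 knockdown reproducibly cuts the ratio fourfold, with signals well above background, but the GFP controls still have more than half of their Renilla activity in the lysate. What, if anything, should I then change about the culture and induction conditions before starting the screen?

Having more than half the Renilla in the lysate wouldn't worry me by itself. The promoter keeps running while copper is present, so at harvest some fusion will always be newly made, folding or in transit. Some may never fold well enough to leave, and some that has left will probably stick to heparan sulfate on the cell surface or be taken up again. All of that counts as lysate, so even efficient secretion needn't put most of the activity in the medium.

What matters is whether those pools hide changes in export. If the medium signal came mostly from broken cells, or if release from the surface were so limiting that transport hardly mattered, blocking exit from the endoplasmic reticulum should do little to the ratio. You get a reproducible fourfold fall with Sec23 in healthy cells, which argues strongly against both. Renilla may also lose some activity during 36 hours in the medium, but your signals are well above background, and that loss should be similar across wells.

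Now think about what the possible changes would buy you. Heparin might release surface-bound protein, but that acts after the steps you want to study, and a higher ratio needn't separate hits any better. HhN lacks the cholesterol adduct, so there is little reason to add lipid carriers beyond those in your serum. Removing serum could stress the cells and lose more protein to the plastic. More copper would push more fusion into the folding machinery and might increase retention, while less copper or a shorter induction would cost signal to fix an overload you have no evidence of.

A knockdown could still shift the ratio by harming cells or by affecting secretion generally. Your firefly signal will help flag the first, and the secreted Renilla counterscreen addresses the second. Neither calls for different culture conditions.

I'm fairly confident that the result you describe is a working assay for early secretory transport. Keep the medium, the serum, the 100 µM copper and the 36 hours as they are, and start the screen.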